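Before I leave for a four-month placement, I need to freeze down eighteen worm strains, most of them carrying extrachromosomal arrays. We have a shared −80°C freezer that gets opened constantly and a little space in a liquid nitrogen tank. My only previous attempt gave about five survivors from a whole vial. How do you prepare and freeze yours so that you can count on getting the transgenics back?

Freeze plenty of freshly starved L1s and L2s, and test-thaw before you leave. Poor survival usually comes from using the wrong stage or cooling too quickly.

For each strain, pick about twenty marker-positive adults onto each of three or four 6 cm plates. Harvest about a day after the food runs out, when the plates are uncontaminated and covered in small larvae. Wash them off in about 2.5 ml of S buffer, add an equal volume of sterile 30% glycerol in S buffer, and dispense five 1 ml cryovials, mixing as you go. Double the plates for arrays that transmit poorly.

Cool them overnight at −80°C in a closed foam box or a controlled-rate container, aiming for about 1°C per minute. Never snap-freeze them. Move one vial per strain into nitrogen, or two if they fit, and box the rest at the back of the freezer.

After a week, thaw one vial per strain in your hand until just melted and pour it onto a seeded plate. Look for dozens of survivors, pick ten or more transgenics, and confirm that their progeny carry the marker.

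Start at least a month ahead, in batches of six, and keep the plates going until each strain passes. As extra insurance, leave a colleague starved, Parafilm-sealed plates at 15°C to chunk monthly, reselecting for the marker.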